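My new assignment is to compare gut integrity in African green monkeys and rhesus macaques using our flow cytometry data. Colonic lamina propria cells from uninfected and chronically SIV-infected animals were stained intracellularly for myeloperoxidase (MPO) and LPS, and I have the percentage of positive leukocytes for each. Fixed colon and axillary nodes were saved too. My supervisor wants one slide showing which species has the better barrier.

Counting these cells will not rank leakiness, because resident cells and retained LPS count too. In sections, healthy green monkeys exceed healthy rhesus on both markers despite an intact lining. That evidence is thin and histological, so I will check our uninfected samples first.

My slide will show each species' change from its own baseline. Beside that, I will put the percentage of epithelial length with claudin-3 breaks and the axillary LPS staining. If high counts stay level, the lining is continuous and the nodes are clear, I will conclude that microbial products remain contained.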